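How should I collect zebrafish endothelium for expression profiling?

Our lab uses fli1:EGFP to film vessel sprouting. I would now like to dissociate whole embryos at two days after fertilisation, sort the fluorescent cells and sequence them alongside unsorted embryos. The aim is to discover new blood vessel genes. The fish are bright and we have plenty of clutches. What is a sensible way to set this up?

Best answer: Most people would take their familiar imaging line and collect everything green. However, fli1:EGFP also labels pharyngeal arch mesenchyme and some blood cells. You overlook these while following vessels, but their transcripts would enter your list of vascular genes.

Settle the label first. Survey whole two-day embryos at high gain and record every positive tissue. Then try several sorting gates, comparing each fraction with whole embryos by qPCR. Include cdh5 for endothelium, markers for every other positive tissue, such as dlx2a for arches, and a marker of unlabelled muscle.

An endothelial-only transcript should rise by about p/f, the endothelial fraction of sorted RNA divided by that of embryo RNA. Residual muscle signal suggests carryover, which stricter gating may reduce. If arch markers rise as strongly as cdh5, switch enhancers or require a second label that overlaps only in vessels, and validate again.

Check the final hits against in situ patterns. If the sample stays mixed, report it as EGFP-positive and stain candidates before calling them vascular.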